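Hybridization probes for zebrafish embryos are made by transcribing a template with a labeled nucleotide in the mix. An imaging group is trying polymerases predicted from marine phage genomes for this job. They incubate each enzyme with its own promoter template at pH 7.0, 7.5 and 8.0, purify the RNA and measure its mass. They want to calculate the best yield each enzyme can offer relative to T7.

The series stops at pH 7.0, although unfamiliar phage polymerases sometimes peak steeply near 6.5. Write measured yield as Y = M × f(pH), where M is peak yield and f is the fraction retained. With T7 near its optimum, the observed ratio equals the true ratio times the candidate's f. If f is a quarter, the candidate looks fourfold too weak. These readings cannot separate M from f, and nobody knows how common acidic peaks are. So add MES-buffered reactions at 6.5 and 6.0, then divide each enzyme's greatest yield by T7's.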